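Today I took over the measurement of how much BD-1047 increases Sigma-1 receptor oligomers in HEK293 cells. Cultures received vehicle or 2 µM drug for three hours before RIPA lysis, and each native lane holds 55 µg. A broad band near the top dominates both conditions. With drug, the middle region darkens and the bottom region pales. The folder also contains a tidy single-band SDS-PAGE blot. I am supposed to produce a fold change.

My answer will depend mostly on which regions I count. The bottom-to-middle shift is what an antagonist should cause, so those are plausibly protomers and oligomers. The dominant top band is probably unrelated to the receptor, as can happen with heavy RIPA loads. Treating it as oligomer would pad both conditions and drag the fold change towards one. The tidy SDS-PAGE blot only tells me how the antibody behaves with denatured proteins, so I will neither rely on it for specificity nor normalise to it.

For each lane, I will divide the middle intensity by the sum of middle and bottom. Then I will divide the treated fraction by the vehicle fraction, checking that the faint vehicle signal is measurable.

That number stays provisional, because the basis for these labels is limited. I will request knockout cells and run them beside wild type at about 25 and 60 µg. Only regions lost in the knockout will count, however much the top fades on dilution. My legend will specify oligomers surviving extraction.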